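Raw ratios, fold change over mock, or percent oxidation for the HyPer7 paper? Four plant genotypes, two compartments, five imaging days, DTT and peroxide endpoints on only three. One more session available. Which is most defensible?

Use background-subtracted raw ratios, provided settings were consistent within each day. They cover all five days without borrowed calibrations.

1. Analyse each compartment separately, using log ratios, day as a blocking factor and plants as replicates.
2. Spend the last session on all four genotypes and both compartments, with mock, treatment and both endpoints, aiming for five or six plants each. This tests whether the sensor's range is comparable across genotypes. Check that DTT lowers each ratio below mock, since it can oxidise HyPer7 in redox-altered plants.
3. Put percent oxidation in the supplement, for calibrated days only. It is the better measure for comparing compartments. If DTT fails that check, use wild-type endpoints throughout, labelled as such, or omit percentages if maxima differ.

Fold change over same-day mock is preferable if your claim concerns response size, but it hides resting differences between genotypes, so show the mock ratios alongside it.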